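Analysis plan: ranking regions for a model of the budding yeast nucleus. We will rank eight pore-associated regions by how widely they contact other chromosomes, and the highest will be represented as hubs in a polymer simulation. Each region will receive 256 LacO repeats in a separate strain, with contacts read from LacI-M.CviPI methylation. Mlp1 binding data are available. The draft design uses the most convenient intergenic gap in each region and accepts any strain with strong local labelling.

Convenient gaps could produce a ranking driven by placement. In this yeast, viewpoints within about 3 kb of a pore attachment return several-fold to over tenfold fewer distant contacts than those 6–9 kb away, yet would pass our local labelling check. We will therefore place every array about 6–9 kb from its nearest Mlp1 peak, looking in both directions, and list that distance beside each count. Offset contacts include many widely shared pore regions and belong to the insertion site, so the simulation will use array coordinates in place of gene names.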